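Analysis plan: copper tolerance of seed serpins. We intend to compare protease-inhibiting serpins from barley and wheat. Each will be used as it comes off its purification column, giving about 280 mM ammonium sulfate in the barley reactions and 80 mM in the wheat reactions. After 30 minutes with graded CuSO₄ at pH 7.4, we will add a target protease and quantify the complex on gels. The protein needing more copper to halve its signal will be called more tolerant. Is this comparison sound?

The comparison needs amending, because species and salt concentration change together. In recombinant PAI-1 without vitronectin, high ammonium sulfate suppresses copper inactivation and can raise the midpoint severalfold or more, for reasons that remain unsettled. Whether seed serpins behave likewise is not established, but the barley protein could appear more tolerant purely because of its buffer. Dividing by a copper-free control would not remove that bias.

1. Both proteins will be exchanged into one MOPS buffer with equally low ammonium sulfate, no more than 100 mM to begin with.
2. A pilot series of zero and 5–1000 µM CuSO₄ in that final buffer will set the dose range. Every solution will be readjusted to pH 7.4.
3. Protein concentration, temperature and exposure time will be identical.
4. Remaining activity will be calculated as (sample − background) / (incubated copper-free control − background), separately for each protein.
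5. A parallel barley series at 280 mM will show whether salt shifts its curve.

We will claim a difference in tolerance only if it appears in the matched low-salt curves.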